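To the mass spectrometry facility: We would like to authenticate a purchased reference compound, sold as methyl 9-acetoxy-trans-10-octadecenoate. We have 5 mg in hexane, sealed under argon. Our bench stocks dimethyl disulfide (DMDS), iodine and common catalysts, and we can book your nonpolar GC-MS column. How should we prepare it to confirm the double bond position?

Reply: Your compound has a replaceable group right beside the one you want to tag. Reagents act on whatever is susceptible, and their extra products can pass for the intended one. Crystallographers face this when a kinase, meant to phosphorylate a peptide, probably modifies its linker too, which then binds in the peptide's place.

Here the second susceptible group is the allylic acetate. DMDS treatment would make a pure compound look like a mixture, and you might reject a good batch.

With iodine at room temperature, the acetate mostly exchanges for SMe, with sulfur at either end of the allylic unit. Even after four days, these two mono(methylthio) alkenes dominate and tris(methylthio) products remain minor. The free alcohol mainly adds normally, but acid hydrolysis turns its adduct mostly into the same thioethers.

Treat one portion for four days and look for mass 342, with fragments at m/z 185 and 243, marking carbons 9 to 11. Hydrogenate another over Adams' catalyst and locate the oxygen by alpha cleavage. Oxygen at carbon 9 would confirm the 10,11 double bond.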